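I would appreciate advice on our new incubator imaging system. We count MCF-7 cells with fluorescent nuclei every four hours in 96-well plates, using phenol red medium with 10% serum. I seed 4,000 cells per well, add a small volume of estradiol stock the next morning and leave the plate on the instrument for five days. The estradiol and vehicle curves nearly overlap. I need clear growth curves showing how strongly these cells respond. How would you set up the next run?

The most useful change is to take the plate out every day and replace all of its medium. During an undisturbed run, the cells release factors that support their growth and suppress the extra growth from estradiol. Frequent imaging records that suppressed response just as an endpoint assay would. Your serum supplies only around 7 pM estradiol, so overlapping curves need not mean that the receptor is full.

1. Start with 1,000 cells in 100 µL per well, and keep your present density for comparison. Let the cells settle overnight.
2. On each treatment day, dilute 5 µL of 1 µM estradiol into 5 mL of prewarmed medium to give 1 nM. Put the same amount of solvent in the control medium.
3. Remove essentially all the seeding medium, working in small groups of wells so that none dries. Refill at once with 100 µL down the side, then take the baseline image.
4. Repeat the exchange between scans every 24 hours, in both hormone and vehicle wells. Do not substitute daily spikes, a tenfold dose or a larger volume, since none removes what the cells have secreted.
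5. At both densities, keep some estradiol and vehicle wells on your old schedule.
6. At an intermediate time and at the end, calculate (treated − blank)/(vehicle − blank). Use nuclear counts, cell-free wells as blanks, and vehicle wells of the same density and schedule.

Expect the exchanged controls to grow somewhat more slowly. Compare images from just before and after an exchange, because a sudden drop in count suggests that pipetting dislodged cells. Adopt the conditions that keep the curves apart while the wells are still subconfluent.

This advice comes mainly from three-day assays in larger wells in a single laboratory. Your unchanged wells will show how much it helps your cells, and whether the benefit lasts for five days.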